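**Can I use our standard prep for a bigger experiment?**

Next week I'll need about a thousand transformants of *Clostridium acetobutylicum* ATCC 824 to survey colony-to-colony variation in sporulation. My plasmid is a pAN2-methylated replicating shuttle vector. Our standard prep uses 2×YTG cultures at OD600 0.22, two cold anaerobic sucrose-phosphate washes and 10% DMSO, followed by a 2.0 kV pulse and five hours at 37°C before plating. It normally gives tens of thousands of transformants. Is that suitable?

**Best answer:** Most people would start with their standard prep, and here that's right. Yield tends to fall short with the classic method, which takes cells near OD600 1.1, washes once and allows one to three hours of recovery. Combining harvest at 0.2–0.25, two washes, 10% DMSO and at least four hours of recovery gives some 3,000 times more, with enough variation between labs that newcomers should compare first. Your prep already includes all four and comfortably exceeds your target. Run it unchanged, and plate dilutions to get well-separated colonies.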